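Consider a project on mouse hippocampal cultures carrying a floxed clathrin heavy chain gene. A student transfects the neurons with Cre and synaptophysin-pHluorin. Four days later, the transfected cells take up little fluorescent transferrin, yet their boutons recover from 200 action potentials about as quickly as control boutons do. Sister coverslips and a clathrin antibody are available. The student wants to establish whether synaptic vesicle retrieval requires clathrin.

These observations cannot yet answer the question, because the two processes fail at different depths of depletion. With about a quarter of clathrin remaining, transferrin uptake is largely lost while retrieval stays nearly normal. At about an eighth, retrieval slows severalfold, even at physiological temperature or after strong stimulation. An inhibited transferrin control therefore does not show that enough clathrin has been removed.

1. Extend the depletion until about 90% or more is gone. Sample daily once loss nears 70%, since a few percentage points can change the outcome.

2. Stain for clathrin at every time point. Calculate the residual fraction as (transfected soma − background)/(untransfected neighbors − background). Let this value set the endpoint, because cultures lose protein at different speeds.

3. Measure transferrin uptake and retrieval at matching times. Depletion can shrink responses to long trains, so normalize each pHluorin trace as (F − baseline)/(peak − baseline). Report the initial decay slope in percent per second, as time constants are unreliable for nearly flat traces.

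4. Plot both readouts, as percentages of control, against residual clathrin, and locate where each falls. This is the decisive step. If retrieval never falls, conclude only that it tolerates the depletion achieved. Place conflicting reports on the same axis before proposing different pathways.

5. Verify any block. Wild-type clathrin should rescue it, and other endocytic proteins should be unchanged. External acid should quench the lingering fluorescence, showing that the reporter is still exposed to the bath rather than inside slowly acidifying compartments.

The thresholds rest on somatic staining in one preparation, and results across laboratories are mixed, so check them against your own curves. Deeper depletion also lasts longer, and rescue cannot exclude every indirect effect. Finally, imaging after trains neither resolves ultrafast endocytosis nor identifies which step has failed.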